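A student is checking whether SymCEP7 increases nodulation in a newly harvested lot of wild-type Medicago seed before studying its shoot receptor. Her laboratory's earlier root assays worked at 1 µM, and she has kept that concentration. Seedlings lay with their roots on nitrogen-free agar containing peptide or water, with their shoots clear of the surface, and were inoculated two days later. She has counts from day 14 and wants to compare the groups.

A nodule count depends on how much signal reaches the receptor and whether it arrives while the root is susceptible. Both follow from the delivery route.

Consider the amount first. The receptor, CRA2, acts in the shoot vasculature, and most peptide supplied to roots remains outside the endodermis. Roots therefore need a high external concentration, about 1 µM. Trouble arises when that concentration goes directly onto petioles, where it reduces and delays nodulation, probably because the barrier has been bypassed. Here the peptide was in the agar and only the roots touched it. The route matches the one for which the dose was established, so 1 µM remains appropriate.

Next consider arrival. Peptide takes roughly 48 hours to appear in the root vasculature, and her two-day pretreatment allowed for that.

It follows that she should expect more nodules and analyse the experiment as planned. She calculates mean nodules per treated plant minus mean nodules per control plant, with a confidence interval that accounts for plants sharing plates, and confirms the result in an independent repeat. No new dilution series is needed.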